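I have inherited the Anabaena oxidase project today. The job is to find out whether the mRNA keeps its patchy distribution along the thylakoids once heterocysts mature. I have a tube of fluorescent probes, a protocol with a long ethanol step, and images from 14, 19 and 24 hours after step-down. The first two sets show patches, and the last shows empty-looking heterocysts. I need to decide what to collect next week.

Detectability need not keep falling as heterocysts age. It can drop out around 24 hours and recover by 48, so my best chance lies later. I'll collect through 48, adding 32 and 40 because the turning point is unknown and may vary between cultures.

I mustn't write off bright late cells as newcomers. If they have thick envelopes and little pigment, they're mature. I'll record what fraction label, since they could be an unusually old subset. Blocked entry is only the likely explanation for the blank, so I'll check with ribosomal RNA probes and RT-qPCR.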